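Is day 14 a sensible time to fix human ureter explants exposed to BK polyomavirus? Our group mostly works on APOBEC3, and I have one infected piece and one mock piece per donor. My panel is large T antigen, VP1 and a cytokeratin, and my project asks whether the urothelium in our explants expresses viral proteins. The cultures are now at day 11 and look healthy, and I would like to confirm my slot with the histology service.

Yes, keep your slot. Waiting until about day 21 matters when you are staining for APOBEC3, which appears mainly beside infected cells during their late extrusion and can be nearly absent at two weeks. Your panel asks about the viral proteins themselves, and both can already be widespread by day 14, so that lag does not affect you. Fix each pair together, stain several levels alongside a known positive control, and count viral antigen-positive nuclei within the cytokeratin-positive epithelium, using the mock to set the background.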